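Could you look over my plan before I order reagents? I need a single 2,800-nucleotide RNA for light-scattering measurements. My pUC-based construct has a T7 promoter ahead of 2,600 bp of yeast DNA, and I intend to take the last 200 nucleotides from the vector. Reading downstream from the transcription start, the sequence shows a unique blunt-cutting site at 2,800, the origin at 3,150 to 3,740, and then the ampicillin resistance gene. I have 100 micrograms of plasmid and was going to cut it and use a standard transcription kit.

Your design is suitable as it stands. Borrowing length from a vector causes trouble when T7 polymerase has to cross a pUC-type origin, where a large share of transcripts can end early. Your cut is 350 bp before the origin, so the polymerase runs off without reaching it. You can proceed with an ordinary run-off preparation.

1. Confirm from the sequence that the plasmid has only one T7 promoter, since a second would make another RNA.

2. Digest about 10 micrograms with your blunt cutter under the supplier's conditions. Run a sample beside uncut plasmid on agarose and look for a single linear band. Give this step the most care, because surviving circles lack the end that defines your RNA's length.

3. Purify the DNA on a column or by extraction and precipitation, and dissolve it in RNase-free water. There is no need to remove the backbone, as an origin outside the transcribed region does no harm.

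4. Set up one small reaction according to the kit instructions. Typical conditions are 1 microgram of template in 20 microliters for two hours at 37 °C.

5. Treat with RNase-free DNase, then purify the RNA. Remove free nucleotides before measuring absorbance, or you will overestimate the yield.

6. Run an aliquot beside an RNA ladder on a denaturing gel. You should see one band near 2,800 nucleotides. Longer material would make me recheck the digest first, while a downward smear would suggest degradation. Any insert can contain a stop of its own, which would appear as a sharp shorter band.

7. If the pilot is clean, scale up in the same proportions and exchange the RNA into your measurement buffer. Store aliquots at −80 °C, and check one on a gel before the scattering session.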